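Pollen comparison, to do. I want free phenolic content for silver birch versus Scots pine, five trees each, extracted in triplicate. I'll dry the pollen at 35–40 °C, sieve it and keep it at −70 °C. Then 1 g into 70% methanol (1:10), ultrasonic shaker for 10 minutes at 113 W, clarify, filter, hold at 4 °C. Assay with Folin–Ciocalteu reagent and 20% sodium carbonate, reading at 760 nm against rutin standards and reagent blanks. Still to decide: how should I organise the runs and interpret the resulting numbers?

The comparison depends first on whether both pollens release their free phenolics similarly. Pine grains are larger and carry air sacs, and ten minutes of sonication will not break every wall in either species. However, 70% methanol wets pollen well, and small soluble phenolics can leave the coat and interior without wall rupture. Those built into the wall fall outside the intended measurement. Unequal recovery could shade a small difference but is unlikely to create a large one. Re-extracting a few pellets would show its size, and filtration will remove floating grains.

The other consideration is what the colour represents. Folin–Ciocalteu reagent measures reducing capacity, so ascorbate and some amino acids contribute, and individual phenolics respond differently from rutin. Aqueous methanol leaves much of the protein behind, and common sugars respond weakly. This limits the units and the interpretation of narrow differences without undermining a routine comparison.

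The plan can go ahead as written. Arrange the thirty extractions as three batches of ten, each containing one extraction from every tree in random order. Let frozen containers warm before opening, determine residual moisture on separate portions, keep sonication temperature consistent and bring filtrates to a fixed volume. Hold them capped in the dark and assay after a similar interval, preferably within a day. Each run needs a rutin curve and blanks with matched methanol, a pooled extract to track drift and a fixed development time. Dilute samples into the linear range and spin out any carbonate haze before reading. Average the triplicates for each tree, then compare five trees with five, reporting the difference and its confidence interval in milligrams of rutin equivalents per gram of dry pollen. A higher value indicates more extractable Folin-reactive material, the conventional estimate of free phenolics, and is not directly comparable with values in gallic acid equivalents.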